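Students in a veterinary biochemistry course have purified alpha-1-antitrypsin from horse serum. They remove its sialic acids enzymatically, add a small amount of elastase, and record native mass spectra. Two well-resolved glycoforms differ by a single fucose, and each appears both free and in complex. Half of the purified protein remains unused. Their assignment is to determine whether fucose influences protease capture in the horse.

Question 1. Would equal binding of these two forms settle the matter?

It would settle it only for digested protein. A sugar can stay attached yet lose its influence. In human M1V antitrypsin, core fucose favors elastase complexes, but desialylation makes the two forms behave alike, probably because fucose works by positioning the sialylated tips.

Question 2. What should the students measure?

They should compare untreated and fully desialylated portions at one substoichiometric elastase dose, provided both spectra resolve. For each pair separated by one fucose (146 Da), they calculate R = complex intensity/free intensity and F = R(monofucosylated)/R(non-fucosylated), over at least three independent experiments. If F exceeds one only in untreated protein, digestion erased the effect. A shared reference is justified where F and its uncertainty fall within assay tolerance around one.

Question 3. Could they simply assume the human pattern?

They could not, because even close relatives differ. Human M3 has no fucose advantage to lose, while alpha-1-antichymotrypsin keeps its advantage after desialylation. Each horse variant needs testing separately.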